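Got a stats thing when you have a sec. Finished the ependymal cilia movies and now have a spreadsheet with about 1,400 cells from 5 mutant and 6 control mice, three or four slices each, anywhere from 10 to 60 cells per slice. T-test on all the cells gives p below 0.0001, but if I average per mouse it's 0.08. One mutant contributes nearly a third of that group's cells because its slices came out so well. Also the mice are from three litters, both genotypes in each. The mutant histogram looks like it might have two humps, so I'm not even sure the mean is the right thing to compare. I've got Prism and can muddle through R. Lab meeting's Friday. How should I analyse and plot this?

Treat the mouse as your unit, so n is 5 and 6. The tiny p value wrongly counts cells from one animal as independent. The 0.08 is much closer to the truth, but it ignores litter, and accounting for that may sharpen the comparison.

For Friday, I'd do the following:

- Average cells within each slice, then slices within each mouse, so your prolific mutant counts only once.
- Fit `lm(freq ~ genotype + litter, data = mice)` to those 11 values, with litter as a factor. In Prism, use two-way ANOVA with main effects only. Report the genotype difference and its 95% confidence interval.
- Make a SuperPlot, with faint dots for cells, a large symbol for each mouse's mean and colour for litter.
- Draw a histogram for each mouse on identical axes.

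Those histograms should explain the humps. If one hump comes mostly from the prolific mutant, you're seeing variation between animals. If it follows particular slices, check region, damage, temperature and recording day. If most mutants show both humps, you may have a real subpopulation, and the fraction of slow cells per mouse would describe it better. Set the cutoff from controls, say their fifth percentile, analyse the fractions as above, and label this exploratory. Watch a few movies from each hump too, since one at double the other's frequency could be a harmonic picked up by the software. Report immotile cells as a separate percentage.

For the paper, a mixed model handles the unequal sampling neatly. With lmerTest loaded, use `lmer(freq ~ genotype + litter + (1|mouse/slice), data = cells)`. Expect a similar answer, and choose your main analysis now rather than by its p value.

If the interval still spans zero, present the estimated difference as suggestive but unresolved. More litters will help far more than more cells, and the spread between your mice will let you plan how many.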